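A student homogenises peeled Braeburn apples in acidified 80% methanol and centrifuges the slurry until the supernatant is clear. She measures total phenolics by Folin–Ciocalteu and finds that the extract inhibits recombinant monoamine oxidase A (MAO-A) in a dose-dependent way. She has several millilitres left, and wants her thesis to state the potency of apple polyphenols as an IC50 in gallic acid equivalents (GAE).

**1. Why can't her curve establish polyphenol potency?**

Clear apple extracts can retain substantial thaumatin-like protein, probably because it is very stable and tissue water dilutes the methanol. The protein fraction itself inhibits MAO-A, so an IC50 in GAE can overcredit polyphenols. The evidence is limited to one cultivar in vitro, so she must check her own material.

**2. How should she check?**

She should run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE, beside sample buffer alone, and stain with Coomassie. The protein appears near 33 kDa. Confirming its identity requires mass spectrometry.

**3. How does she get the number she wants?**

She must separate the protein from the polyphenols by non-denaturing gel filtration, for example on Superdex 75. Protein elutes near 0.6 column volumes, but polyphenols stick, so collection must continue well past one volume. After confirming that the polyphenol pools lack the band and remeasuring their GAE, she should assay crude extract, protein and pools against matched blanks. Only the pools give polyphenol potency.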